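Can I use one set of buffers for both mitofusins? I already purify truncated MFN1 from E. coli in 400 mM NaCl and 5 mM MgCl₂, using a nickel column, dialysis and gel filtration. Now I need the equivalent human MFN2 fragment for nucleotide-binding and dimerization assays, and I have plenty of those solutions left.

Best answer: Make new ones. In that recipe MFN2 hangs on to nucleotide from the bacteria and is largely dimeric before you add anything, so you would underestimate both binding capacity and induced assembly. Leave out magnesium, which generally stabilizes bound nucleotide, and run lysis and the nickel column in 1 M NaCl. Dialyze overnight in 800 mM NaCl, still without magnesium. Bring in 150 mM KCl and 5 mM MgCl₂ only on the sizing column. Then verify empty sites by HPLC of a denatured sample, and monomers by light scattering.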